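Dear student,

Anyone growing pieces of retina would naturally assume that a neuronal stain outside the tissue marks regrowing axons. After a loss of blood supply, however, more support cells crawl out, and some take that stain. Regeneration looks better than it is until a second marker separates them.

Immunologists make a similar assumption when counting innate lymphoid cells with a lineage reporter. The much commoner T cells carry it too, and some escape the usual exclusion stains. Another marker, CD5, exposes them. In both fields, a label's reputation for exclusivity outruns the evidence. Now to your project.

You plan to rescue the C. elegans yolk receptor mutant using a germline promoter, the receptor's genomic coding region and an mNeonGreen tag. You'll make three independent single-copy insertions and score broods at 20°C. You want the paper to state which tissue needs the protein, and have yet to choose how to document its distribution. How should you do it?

Your promoter is the trusted label, and the unfamiliar setting is the gene behind it, introns included. If you photograph only gonads, you could give them credit for work done elsewhere. The resemblance is one of logic, and your remedy differs: the extra tissue may be obvious by its anatomy, but its signal can pass for background.

A construct like yours can be expressed in the intestine, even at single copy and with an oocyte protein. Intronic sites for GATA factors, which drive gut transcription, may be responsible, though that is untested. So base your prediction on every piece of the construct, and image whole animals, including a long exposure. Gut granules autofluoresce, so subtract the mean intestinal intensity of age-matched untagged worms imaged identically. A remainder beyond their variation, specific to the tag's channel and shared by your insertions, is probably real. If you find one, rebuild from cDNA with synthetic introns, verify that the gut signal has gone, and confirm that rescue persists before naming the tissue.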